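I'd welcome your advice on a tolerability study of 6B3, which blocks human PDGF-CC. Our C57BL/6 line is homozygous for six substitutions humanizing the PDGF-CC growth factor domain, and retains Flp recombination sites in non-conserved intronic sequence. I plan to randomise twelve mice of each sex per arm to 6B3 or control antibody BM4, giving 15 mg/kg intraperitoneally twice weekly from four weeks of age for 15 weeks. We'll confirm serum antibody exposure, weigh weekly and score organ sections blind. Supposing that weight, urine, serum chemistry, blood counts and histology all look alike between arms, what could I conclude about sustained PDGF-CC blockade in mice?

Let's start with whether the antibody could run short. A 20 g mouse gets 300 µg every three or four days. With an IgG half-life of roughly a week, we expect serum levels around 100 to 300 µg/mL, or about a micromolar. PDGF-CC is probably nanomolar or lower, so even at a tenth of the serum concentration, peripheral tissues should have roughly a hundredfold excess or more. Dosing by weight keeps pace with growth, and troughs taken through week 15 would reveal accelerated clearance. Behind an intact blood-brain barrier we get only about 0.1% of serum levels, so we can't assume blockade there.

Next, could the engineered allele already be so weak that we have nothing left to block? BM4 controls carry it too, so the comparison wouldn't tell us. But we'd need to lose most of the activity, and these six changes restore the sequence of a working, closely related ligand that activates mouse PDGF receptor alpha. The gene keeps its own promoter, and an Flp site is only a few dozen bases in non-conserved intron, unlikely to disturb splicing. Severe deficiency also tends to show itself through palate, spinal or brain defects and lost pups, although penetrance depends on background. A modest expression change is possible, but a near-null is unlikely and no reason to redesign.

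So we could conclude that 15 weeks of 6B3 at a dose expected to neutralise peripheral PDGF-CC is well tolerated in juvenile to adult mice of both sexes, with no toxicity detectable by these measures. Zero affected among 24 puts the 95% upper limit on incidence near 12%, or 22% within one sex. That is meaningful evidence that sustained systemic blockade is tolerated in healthy mice, though it doesn't extend to embryonic development, injury repair or complete blockade in the brain.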